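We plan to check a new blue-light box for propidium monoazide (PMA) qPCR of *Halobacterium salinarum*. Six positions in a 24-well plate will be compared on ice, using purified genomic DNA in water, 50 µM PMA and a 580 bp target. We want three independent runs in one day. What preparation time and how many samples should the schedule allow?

The timetable depends on whether the dye can get at its target. Anything enclosing a target can hold a reagent back and make the treatment look ineffective. With whole *Halobacterium*, the protein S-layer probably does this, and brine weakens PMA besides. Such samples need time for EDTA treatment in 2 M NaCl with 15% sucrose, as well as a long amplicon, or a sound lamp might be blamed for poor suppression.

This DNA, however, is purified and dissolved in water. There is no envelope to cross and no brine, so ordinary treatment applies.

Allow ten minutes in darkness and forty under the lamp for each run. Pair a treated and an untreated portion at each position, giving twelve samples per run and thirty-six altogether. Compare the Ct differences across positions, expecting more than ten cycles where illumination is adequate.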